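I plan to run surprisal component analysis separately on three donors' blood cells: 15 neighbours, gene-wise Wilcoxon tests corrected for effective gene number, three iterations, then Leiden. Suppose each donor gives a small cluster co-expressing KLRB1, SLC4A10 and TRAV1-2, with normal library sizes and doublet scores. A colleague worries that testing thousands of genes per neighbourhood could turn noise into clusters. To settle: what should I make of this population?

I take the colleague's concern seriously, because neighbours are chosen for similar expression and then tested on that same expression. Iterating could reinforce chance structure, and correcting for effective gene number reduces this without making every cluster real. But noise would have to select the same three biologically related genes in three separately analysed donors. That is very unlikely. TRAV1-2 encodes the characteristic receptor alpha variable segment of mucosal-associated invariant T (MAIT) cells, and KLRB1 and SLC4A10 are established markers of those cells.

Could shared handling reproduce the pattern instead? Anticoagulant, density medium, red cell lysis, freezing and time in plastic can change recovery or induce stress genes. Any staining antibodies could also stimulate cells. Those effects might shift abundance or add a FOS and JUN signature, but they would not plausibly create a lineage programme tied to one receptor segment.

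Ambient RNA from lysed cells would spread across droplets, and doublets would need a source of these markers in the first place. With normal library sizes and doublet scores, neither is a persuasive explanation.

I would therefore annotate this as a real MAIT population, which commonly makes up a few percent of blood T cells. I would expect CD3 genes, IL7R and GZMK alongside the three markers. Receptor sequencing or MR1 tetramer staining would establish the identity of individual cells, but the cluster label is well supported without them.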